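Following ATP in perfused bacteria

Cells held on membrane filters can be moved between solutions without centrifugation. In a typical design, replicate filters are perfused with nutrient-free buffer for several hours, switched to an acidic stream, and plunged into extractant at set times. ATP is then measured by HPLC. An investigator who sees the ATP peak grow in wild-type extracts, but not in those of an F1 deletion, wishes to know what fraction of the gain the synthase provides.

A mutant measures background only if the processes that generate background still work in it. After starvation, cells lacking F1 may also be poor at substrate-level phosphorylation. Their unchanging ATP peak then says little about where the wild type obtained its ATP. Cells lacking FO, by contrast, can remain metabolically competent and gain some ATP in acid despite having no synthase proton channel.

The perfusion experiment therefore needs three strains and three streams. Load filters with wild type and each deletion, starve them identically, and switch parallel filters to acid, unchanged buffer or buffer containing 5 mM glucose. Define each response as the gain in ATP per biomass minus the gain in unchanged buffer.

Because glucose yields ATP without the synthase, it decides which comparison is allowed. Only a mutant with a normal glucose response may have its acid response subtracted from the wild type's. The difference provisionally represents ATP requiring intact synthase, while the mutant's own gain remains unexplained. When neither mutant qualifies, no fraction can be given. Which one qualifies may vary with organism and starvation conditions.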